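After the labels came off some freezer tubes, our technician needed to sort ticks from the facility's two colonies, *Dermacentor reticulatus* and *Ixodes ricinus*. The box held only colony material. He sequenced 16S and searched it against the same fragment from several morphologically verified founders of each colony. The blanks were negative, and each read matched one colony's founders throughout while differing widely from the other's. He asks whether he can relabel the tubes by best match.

Relabel each tube with its best match. Top hits, even perfect ones to complete mitogenomes, mislead when the reference carries the wrong name, particularly when the true species is unrepresented. Here the references come from verified founders of the only two species that could be in the box, and each read agrees with several of them over the exact region sequenced. Further trees or an audit of public records would not change the decision. Note the matching founders in the freezer log and return the tubes to storage.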